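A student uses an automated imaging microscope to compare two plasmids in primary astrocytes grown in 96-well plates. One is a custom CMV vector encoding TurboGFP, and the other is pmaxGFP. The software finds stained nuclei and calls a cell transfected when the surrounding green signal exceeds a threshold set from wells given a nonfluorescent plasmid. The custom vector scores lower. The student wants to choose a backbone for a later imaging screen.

Question 1. Does the lower score show that the custom backbone is worse?

It does not. An image threshold misses dim cells just as a cytometer gate does. Exchanging the kit's GFP for the closely related TurboGFP can reduce brightness, and therefore the positive count, without changing DNA delivery.

Question 2. What would make the comparison fair?

Both backbones must carry an identical reporter. The student should copy the TurboGFP insert and its start context into the kit backbone, keeping its position in the message. Equimolar custom vector (A), recloned control (B) and original control (C) should then be imaged with fixed settings, in transfections repeated on separate days.

Question 3. How should the results be read?

For both intensity and percent positive, the same-day ratio A/B isolates the vector, while B/C isolates the reporter. The backbone choice rests on A/B. If that is near one and B/C is below one, the insert caused the shortfall. The reporter effect is not widely documented, so its size should come from these wells.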